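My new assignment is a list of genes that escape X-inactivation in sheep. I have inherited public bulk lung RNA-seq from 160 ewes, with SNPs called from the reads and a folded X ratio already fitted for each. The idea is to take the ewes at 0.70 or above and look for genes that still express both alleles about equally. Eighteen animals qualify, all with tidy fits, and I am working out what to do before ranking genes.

My whole list depends on those eighteen being truly skewed. A public library can be imbalanced on its autosomes too, even after bias filtering, and a tidy X fit will not tell me. In such a sample, an evenly expressed gene is no evidence of escape.

So I will send each ewe's two autosomes closest in size to the X through the same calling, filters and folded fit, confirming a baseline of around 0.50–0.60. If either reaches 0.60, she is out. I will rank genes using only the skewed ewes left.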